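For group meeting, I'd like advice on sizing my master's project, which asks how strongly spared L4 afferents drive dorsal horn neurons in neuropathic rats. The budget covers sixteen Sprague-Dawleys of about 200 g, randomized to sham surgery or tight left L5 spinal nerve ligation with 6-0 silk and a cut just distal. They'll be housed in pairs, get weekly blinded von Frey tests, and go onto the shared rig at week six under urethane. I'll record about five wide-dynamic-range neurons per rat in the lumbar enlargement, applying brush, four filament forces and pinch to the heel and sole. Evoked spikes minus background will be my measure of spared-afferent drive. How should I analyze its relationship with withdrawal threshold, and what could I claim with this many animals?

We have about eighty neurons but only sixteen independent animals. Eight per group gives good power only for differences near 1.5 between-rat standard deviations, and a correlation across all sixteen must be around 0.65 to be detected reliably. Ligation could also create that correlation simply by shifting both firing and threshold, so we need surgical group in the model.

But whose spikes are we counting? Calling them spared-afferent drive assumes that L5 no longer reaches the paw. That is safe in the first week or two after surgery, but we are waiting six, in young rats, with the cut ends left close together. Axons can sprout around a ligature and enter the distal stump, and at two to three millimeters a day they could cover the roughly ten centimeters to the heel. We can't say how many will, but regenerated L5 input could pass for strengthened L4 input, and persistent allodynia would not tell them apart. Subtracting background removes ongoing discharge while leaving any touch-evoked L5 spikes in our measure.

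Other worries look smaller. Urethane affects both groups, and randomization and blinding protect the behavioral comparison. L3 and L6 may contribute a little, which only means saying "predominantly L4." Recording earlier would largely avoid regrowth, but our rig slot is at week six.

So we keep the sixteen rats and, during the terminal laminectomy, cut the left L5 dorsal root in every animal, shams included, about an hour before recording. This also removes ongoing L5 input, so we are measuring what the spared roots can drive without it. We average a prespecified filament response within each rat, compare groups, and regress week-six log threshold on that response plus group. We can claim a large group difference if one appears, while the relationship with threshold, measured before the root was cut, remains exploratory.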